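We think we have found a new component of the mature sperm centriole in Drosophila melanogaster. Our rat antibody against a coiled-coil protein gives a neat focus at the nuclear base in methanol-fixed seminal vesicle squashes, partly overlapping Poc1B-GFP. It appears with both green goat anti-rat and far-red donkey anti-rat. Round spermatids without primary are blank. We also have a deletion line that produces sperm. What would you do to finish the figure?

Your blank control comes from round spermatids, while your claim concerns mature sperm. Early stages can stay dark even though most tested goat and donkey IgG conjugates label the mature nuclear base by themselves. Both your secondaries are IgG, so their agreement proves little, and the false signal also partly overlaps the centriole.

Repeat the staining with a chicken IgY or alpaca VHH anti-rat secondary. Incubate the fixed, blocked, primary-treated squashes with it overnight at 4 °C. Wash for five minutes three times in PBS containing 0.1% Triton X-100, then three times in PBS, before counterstaining DNA and mounting.

Alongside, prepare mature sperm with secondary alone, mature sperm with matched nonimmune rat IgG, and fully stained deletion sperm. Image everything identically. The evidence for IgY and VHH rests on very few products, so change the dilution or reagent if the secondary-only slide shows a focus. Do not rely on extra serum or Fab fragments, as the mechanism is unknown. If the focus remains in wild type and all three controls lack it, you have your figure.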